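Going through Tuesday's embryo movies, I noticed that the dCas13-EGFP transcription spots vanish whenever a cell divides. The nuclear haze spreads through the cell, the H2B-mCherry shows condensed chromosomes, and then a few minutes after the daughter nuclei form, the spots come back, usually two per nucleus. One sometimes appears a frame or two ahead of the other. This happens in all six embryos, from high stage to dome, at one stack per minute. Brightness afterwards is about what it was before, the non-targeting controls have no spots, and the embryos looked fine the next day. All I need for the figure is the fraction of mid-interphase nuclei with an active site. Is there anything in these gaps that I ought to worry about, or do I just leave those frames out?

There's nothing to worry about here, and you can leave those frames out. Transcription largely shuts down during mitosis and nascent RNA leaves the locus, so the spots lose their source. The haze spreads because the nuclear envelope breaks down and releases unbound dCas13-EGFP. Once the nuclei re-form, the protein is reimported and transcription resumes. Two spots fit the two alleles, and a frame or two between them is ordinary variation in when each restarts or becomes detectable. The recovered brightness, clean controls and healthy embryos all support that reading.

For the figure, define mid-interphase from the H2B channel alone, so that the presence of a spot can't influence which nuclei you count. A simple rule is to take the midpoint between one anaphase and the next chromosome condensation. Cycles lengthen and lose synchrony over these stages, so this is fairer than a fixed delay after division. For nuclei whose next division falls beyond the movie, estimate the midpoint from the typical interphase length at that stage. Check that your chosen point lies comfortably after the few minutes the spots take to return.

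Score each nucleus once per cycle, include only those fully within the stack, and call it active if at least one spot exceeds a fixed threshold above the nucleoplasm. Requiring the spot in two consecutive frames helps reject noise, and your non-targeting embryos are ideal for setting the threshold. Mitotic and newly formed nuclei should come out of both the numerator and the denominator.

Calculate the fraction for each embryo and plot the six values, with embryos as your n and the nucleus counts in the legend. Keep the stages separate if the fraction shifts between high and dome. One sentence in the methods giving the scoring window and stating that mitotic frames were excluded will cover the gaps.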